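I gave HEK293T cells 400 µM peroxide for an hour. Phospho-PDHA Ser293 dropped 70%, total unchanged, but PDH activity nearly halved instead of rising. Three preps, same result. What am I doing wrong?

Probably nothing. Ser293 dephosphorylation only permits activity, and peroxide can inhibit the PDH kinases while also disabling the complex itself. I'd consider these causes, in order:

1. The E2 subunit, DLAT, is reversibly oxidized at Cys488, Cys586 and Cys618, which can override dephosphorylation. This may not hold everywhere, so check it in your cells. Treat half a lysate with 5 mM DTT for 20 minutes on ice, then desalt, since DTT reduces tetrazolium dyes. Recovery relative to identically handled controls supports this, though it also fits oxidized or glutathionylated lipoyl groups. Lyse a separate sample with N-ethylmaleimide and look for more disulfide-linked DLAT near 210 kDa on a nonreducing blot. The strongest test is replacing DLAT with the triple cysteine-to-serine mutant, which should resist peroxide.
2. The damage is irreversible. If DTT fails, blot for lipoic acid over total DLAT, as lost signal suggests modified lipoyl groups. Try 50 to 200 µM for 15 minutes to look for dephosphorylation before damage sets in.
3. Ser232 or Ser300 remains phosphorylated. Either inactivates the enzyme, though it would have to rise to explain a fall in activity. Blot both, or see whether PDH phosphatase restores activity.

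I'd start with the DTT split. Wash off the peroxide, include catalase at harvest, keep reductants out of the lysis buffer, and preserve phosphorylation with about 10 mM fluoride and 5 mM dichloroacetate, omitting fluoride from any phosphatase test. Measure citrate synthase alongside to check mitochondrial recovery, and match cell density and medium volume, because peroxide dose per cell matters.

If the lysate results stay ambiguous, a short labeled pyruvate pulse with M+2 citrate as the readout tests pyruvate oxidation in intact cells. Add it after washout, since pyruvate scavenges peroxide.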